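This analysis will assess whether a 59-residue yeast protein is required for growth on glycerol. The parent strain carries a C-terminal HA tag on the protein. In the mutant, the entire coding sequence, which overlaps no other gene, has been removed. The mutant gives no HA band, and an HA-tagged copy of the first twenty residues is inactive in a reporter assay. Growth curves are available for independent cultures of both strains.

A missing band and an inactive tagged fragment can mislead when an early stop leaves a peptide that works only without a tag. This mutant has no coding sequence left, so we will treat it as null without building another comparator.

We will fit log optical density against time during exponential growth for each culture, then report the difference in mean slope between strains with a 95% confidence interval. If that interval excludes a meaningful slowdown, defined beforehand, we will call the protein dispensable under these conditions. Any defect will be checked by complementation.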